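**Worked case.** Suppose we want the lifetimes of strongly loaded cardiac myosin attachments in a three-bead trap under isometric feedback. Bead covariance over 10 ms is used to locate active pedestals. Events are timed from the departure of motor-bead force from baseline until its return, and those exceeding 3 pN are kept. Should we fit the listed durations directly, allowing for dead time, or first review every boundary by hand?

Automatic timing can mislead when its signal reports an ending while the state continues. Under feedback, covariance can do just that, rising briefly with myosin still bound. Events defined by covariance must therefore be rejoined across gaps shorter than two windows in which force never returns to baseline, or their lifetimes come out too short.

For that error to arise, however, covariance must set the boundaries. Here it only helps to find a pedestal. Every listed event ends with force back at baseline, so a covariance spike under sustained load ends nothing, and no gap could qualify for merging.

Fit the durations directly, with the usual allowance for dead time, and report them as lifetimes of attachments exceeding 3 pN.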